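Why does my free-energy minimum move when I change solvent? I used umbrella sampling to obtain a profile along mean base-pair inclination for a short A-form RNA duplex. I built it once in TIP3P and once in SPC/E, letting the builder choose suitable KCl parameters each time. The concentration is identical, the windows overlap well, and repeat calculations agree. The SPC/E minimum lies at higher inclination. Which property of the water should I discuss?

Check the ion files first, because your builder probably changed potassium too. The K⁺ commonly paired with SPC/E makes more contacts with phosphates and the major groove at the same concentration, plausibly favoring a compact, inclined helix. Umbrella sampling improves convergence, but your two profiles still mix the effects of water and ions.

Compute two more profiles as controls, giving each water the other's ion parameters. Keep the box, ion numbers and windows fixed, and exclude two pairs at each end from the coordinate. Obtain the reweighted mean inclination for all four setups.

Within each water, subtract the value with TIP3P ions from the value with SPC/E ions. The average of these two differences is the ion effect, and the rest of the original gap belongs to water. If they disagree by more than your repeats do, report an interaction.

Also count K⁺ within the first distance minimum from RNA, near 3.5 Å, again removing the umbrella bias. Ions are the likely main cause, but the evidence is limited, so confirm that both contacts and inclination follow the ion set.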